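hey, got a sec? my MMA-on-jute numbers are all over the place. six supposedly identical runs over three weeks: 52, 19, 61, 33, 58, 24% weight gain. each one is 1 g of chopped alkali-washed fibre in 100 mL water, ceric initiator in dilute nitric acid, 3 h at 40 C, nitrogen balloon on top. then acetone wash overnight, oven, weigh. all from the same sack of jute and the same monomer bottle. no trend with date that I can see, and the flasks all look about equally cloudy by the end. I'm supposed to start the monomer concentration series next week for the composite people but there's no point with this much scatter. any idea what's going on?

My best bet is leftover PMMA homopolymer. Similar cloudiness suggests the polymerization is roughly consistent, and one acetone soak can leave quite variable amounts trapped in the fibre. I'd check in this order:

1. Re-extract the six samples you have. Soxhlet them with acetone for 24 hours, or stir with several fresh changes, and repeat to constant weight. If the high values fall towards the low ones, that's your answer. Dry at 60 °C, cool in a desiccator and use tared sintered crucibles so you don't lose fines.

2. If the spread survives, suspect oxygen, since a balloon alone doesn't remove what's dissolved. Bubble nitrogen through for 20–30 minutes before adding the MMA, which is volatile, then inject the initiator through a septum.

3. Standardize the ceric solution. Make it fresh each day at the same acid strength, and fix its contact time with the fibre before monomer goes in.

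4. Even out the jute, since lignin consumes ceric ion and varies within a sack. Alkali-wash enough for the whole series, rinse to neutral, mix well and give every portion the same drying and presoak, say 24 hours in the reaction water, since dried fibre can graft poorly until it reswells. That may matter less with jute and ceric, but check whether your high runs sat in water longer.

Then run three replicates and a blank without monomer, which shows how much weight the jute itself loses. If they agree within about five percentage points, start the series. Otherwise, run each concentration in triplicate, in random order.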